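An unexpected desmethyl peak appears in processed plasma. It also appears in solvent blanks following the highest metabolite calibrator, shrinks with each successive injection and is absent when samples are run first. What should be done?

Treat this as carryover from the high calibrator. The decay across successive injections and its absence when samples run first show that it comes from the LC system, so the extraction does not need changing.

The needle and seat are the likeliest source. Lengthen the inner and outer needle wash and use something stronger, such as equal parts water, methanol, acetonitrile and isopropanol with 0.5% formic acid. If it persists, inspect the seat and injection valve rotor seal and replace them if worn. The other candidate is the column or guard. To distinguish them, follow the top calibrator with a gradient run without operating the injector. A peak there points to the column, which needs a longer high-organic wash, repeated high and low organic cycles, or a new guard.

Confirm the fix with an extracted blank immediately after the top calibrator. The usual limit is 20% of the analyte response at the lower limit of quantification and 5% of the internal standard response. If you cannot meet that, lower the top calibrator and dilute high samples, or place enough blanks after high injections to clear it.

Reinject affected samples with calibrators and QCs, within established extract stability, and document why. Include any that followed high study samples, and do not subtract the blank, because carryover changes with each injection.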